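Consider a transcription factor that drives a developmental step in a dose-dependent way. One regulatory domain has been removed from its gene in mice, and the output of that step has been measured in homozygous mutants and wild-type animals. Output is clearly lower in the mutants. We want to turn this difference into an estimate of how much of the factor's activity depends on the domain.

As a simple illustration, let output be proportional to protein abundance times activity per molecule. With both scaled to wild type, relative output is Y = R × a. The domain's contribution is 1 − a, but the observed defect is 1 − Ra. These agree only when R = 1.

Two gene copies do not guarantee that condition. If the domain helps repress its own gene, deleting it can push R to two or three. With a = 0.25 and R = 3, a three-quarter loss of activity appears as a one-quarter defect, visible but badly understated.

We therefore need a way to lower R. Crossing deletion carriers with null carriers from the beginning supplies animals with a single mutant copy. Feedback may prevent exact halving, so measure R by intracellular flow in stage-matched cells, staining a retained region. Using geometric means, R = (mutant − null)/(wild type − null).

Compare wild type with whichever genotype, homozygous or deletion-over-null, lies nearest R = 1. Merely dividing Y by R is unsafe because real responses need not be linear. Experimental support comes from one factor, so phenotype both genotypes.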